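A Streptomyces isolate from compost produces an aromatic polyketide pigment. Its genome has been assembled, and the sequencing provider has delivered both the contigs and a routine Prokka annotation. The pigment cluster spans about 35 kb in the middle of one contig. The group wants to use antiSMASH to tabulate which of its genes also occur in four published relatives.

Give antiSMASH unannotated DNA for all five clusters, with `--genefinding-tool prodigal`. The reason follows from how a gene list is made.

Prokka first predicts RNAs. It then obtains candidate coding sequences from Prodigal and, by default, removes those overlapping an RNA, regardless of strand. Therefore:

reported coding genes = predicted coding genes − those rejected for overlap.

A tRNA is under about a hundred bases long, yet the subtraction removes the entire opposing gene, however doubtful the tRNA.

Next, antiSMASH calls genes only when a record has no gene annotations. Given Prokka's output, it carries the subtraction forward. A blank table cell can then mean either missing DNA or a rejected prediction. Starting from FASTA removes the overlap filter as a cause. Published records may have passed through that filter too, which is why the relatives need equal treatment.

Finally, since any gene caller can miss something, test the remaining blanks with tblastn. This reasoning does not tell us how common such omissions are, or whether a recovered gene yields active protein.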